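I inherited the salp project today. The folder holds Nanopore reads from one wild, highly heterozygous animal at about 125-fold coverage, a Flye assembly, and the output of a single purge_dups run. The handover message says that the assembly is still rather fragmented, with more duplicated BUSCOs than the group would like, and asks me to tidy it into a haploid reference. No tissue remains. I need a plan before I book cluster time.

My first instinct is to purge harder and scaffold. But wherever the two haplotypes diverge, Flye meets a fork, writes out both alleles and breaks the contig. Purging won't mend that. I need to take away the reads behind the extra allele and let Flye start over. That leaves about 60-fold coverage in those places, which should be enough, and nobody needs both haplotypes.

First I'll note the draft's size, contig N50, and complete and duplicated BUSCO percentages. Then each round goes like this:

1. I flag haplotigs, the redundant allelic contigs, with purge_dups. I'll choose cutoffs from a fresh histogram every time, since regions I've already filtered will sit at half depth without being redundant.
2. I align the current reads with LAST and last-split, giving each segment one placement. The haplotigs must stay in the target, or their reads would land on the other allele and survive.
3. I drop reads assigned to haplotigs and keep all others, even unaligned ones. I'll drop split reads if most of their aligned bases are on haplotigs, a sensible but untested rule.
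4. I run Flye from scratch on what remains and save the assembly with its statistics.

I'll stop when purge_dups finds no more haplotigs. Then I'll lay all the rounds side by side and take the best balance of contiguity and low duplication. The gains tend to come early, so I mustn't assume the last round wins. Any round that loses appreciable completeness is out, judged against the draft and close relatives under identical BUSCO settings.

Before polishing my choice, I'll map the unfiltered reads back. I expect mostly full depth, apart from any hemizygous sex-specific regions or alleles too divergent to align.

My report should call the sequence a mosaic of both haplotypes. The approach has little evidence behind it and no benchmark against purging plus scaffolding, so I'll show the once-purged draft's statistics alongside mine.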